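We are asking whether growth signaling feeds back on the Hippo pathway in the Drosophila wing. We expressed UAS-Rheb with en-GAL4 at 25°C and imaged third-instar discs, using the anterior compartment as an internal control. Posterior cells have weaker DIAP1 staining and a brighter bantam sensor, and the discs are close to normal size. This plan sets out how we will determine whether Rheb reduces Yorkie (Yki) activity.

Our decision will rest on Yki-dependent transcription. High TOR activity can lower both DIAP1 protein and bantam activity with no detectable loss of Yki activity. Both oppose apoptosis, so a response promoting cell death could lower them together, and repeating our images would not identify the cause.

1. We will measure posterior-to-anterior ratios for fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter in Rheb and driver-only discs. Parallel yki knockdown must show that each reporter can reveal a decrease.
2. We will compare DIAP1 staining with diap1 reporter output. Lower protein with steady transcription points to regulation that bypasses Yki.
3. We will interpret Yki localization and S168 phosphorylation only alongside the reporters. This also applies to any reciprocal experiment, because TOR inhibition makes Yki more nuclear in the pouch and less phosphorylated while its binding and output fall.
4. If readouts conflict, we will measure Yki occupancy at diap1 and bantam by chromatin immunoprecipitation, using 150–200 discs per genotype. Normal enrichment at diap1 is only two- to threefold, so IgG, unrelated-locus and yki-knockdown controls are essential.
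5. We will stain for active caspase, since death may conceal extra growth. We will then restore DIAP1, bantam or both at levels that cause no overgrowth alone. Enlargement of the Rheb discs would support that explanation.

We will claim reduced Yki activity only if the transcriptional reporters fall, ideally with lower occupancy and unchanged unrelated genes. Otherwise, we will report lower DIAP1 protein and bantam activity and state that a Yki-independent explanation is favored. The evidence for independence is limited and mostly qualitative, and the repression mechanism is unknown, so we will also report how small a decrease our reporters could have detected.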